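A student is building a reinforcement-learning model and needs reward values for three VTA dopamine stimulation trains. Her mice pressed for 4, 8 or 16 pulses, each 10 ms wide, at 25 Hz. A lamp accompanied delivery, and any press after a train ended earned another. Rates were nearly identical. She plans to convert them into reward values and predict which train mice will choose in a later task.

**1. Should her model assign the trains equal values?**

These data cannot justify that. With immediate re-arming, even a modest reward can sustain the fastest pressing a mouse can manage. Her model would turn that movement limit into a prediction of indifference. A 1 s lockout after train offset can expose the ordering, with 16 pulses maintaining responding, 8 supporting less and 4 supporting very little.

**2. What should she collect and analyze before fitting?**

Once rates are stable, she should remove the lamp, which could support pressing itself. Each session should offer one train length through 10-minute blocks with lockouts of 0, 1, 3, 10 and 0 s. A rebound in the last block makes fatigue unlikely. Presses during trains and lockouts earn nothing and are recorded separately.

She should then square-root the press counts from the final five minutes of every block and test the within-subject interaction of length and lockout.

Next comes availability. Duration is D = (pulses − 1)/frequency + pulse width, giving 0.13, 0.29 and 0.61 s. Five minutes permits about 300/(D + lockout) trains, or 265, 233 and 186 with a 1 s lockout. Short trains are more available, so scarcity cannot explain lower pressing for them. Finally, she should verify that longer trains still lead when presses during stimulation are excluded.

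**3. What if the trains still do not separate?**

She should lengthen the wait slightly if all remain near baseline, or shorten it if all approach extinction. One second rests on limited evidence, and outcomes vary among labs. Waits of 3 s can depress mouse pressing for every train, yet gradually trained rats can continue at 20 s.

She should also pilot random ratios of 5–10. These can distinguish 50 from 20 Hz in rats, although that does not establish sensitivity to duration. Food schedules are a poor guide, since mice that readily press 15 times for a pellet may quit for stimulation.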